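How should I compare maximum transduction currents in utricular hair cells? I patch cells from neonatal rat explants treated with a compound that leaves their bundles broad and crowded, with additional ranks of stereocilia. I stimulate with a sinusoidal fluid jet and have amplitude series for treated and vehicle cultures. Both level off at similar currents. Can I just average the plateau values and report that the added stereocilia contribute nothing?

Test those plateaus first. Crowded bundles can move poorly in a jet, probably leaving some ranks understimulated, and a stronger sinusoid can split them before all their channels open. A real increase could therefore be hidden.

Raise the sinusoid only until the current levels off, staying below drives that separate the ranks. Keep that amplitude and deliver a burst, a sustained step toward the tall edge, and an identical burst. You might start with five cycles at 50 Hz and a 100 ms step at a quarter of the peak drive. Enlarge the step cautiously until the second response stops growing, watching that the bundle stays together.

Calculate R = I2/I1 from the mean peak-to-peak currents of the second and first bursts. A ratio above one suggests your plateau missed current. Report all three values, and compare treatments using the largest reproducible current, calling unsaturated responses lower bounds.

Support for this is thin and comes from mouse cochlear cells, so check in your utricles that the gain disappears when you omit the step.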